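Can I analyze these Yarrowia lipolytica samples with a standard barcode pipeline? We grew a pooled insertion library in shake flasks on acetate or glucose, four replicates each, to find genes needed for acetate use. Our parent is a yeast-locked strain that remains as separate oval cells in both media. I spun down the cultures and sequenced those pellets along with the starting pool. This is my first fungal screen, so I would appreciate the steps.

Yes, the standard analysis fits. With a fungus that can form filaments, the thing to check is how it actually grew. When a pool grows as mycelium in liquid, replicate scores can be nearly uncorrelated, possibly because chance advantages accumulate in connected hyphae that never remix. For molds with uninucleate conidia, that is a reason to compete the pool on agar and sequence the new spores.

Your parent stays as separate cells in both media. Each lineage is dispersed through the flask, and a pellet samples it fairly, so you have no reason to change the growth format.

1. Count the barcodes in every sample and match them to insertion sites. Retain insertions within the middle 90% of a coding region, where disruption is most likely.

2. For each comparison, drop barcodes with fewer than three reads and genes with fewer than twenty, adding reads across the samples being compared.

3. Add a small pseudocount so that vanished barcodes have finite scores, then convert counts to fractions of each sample's total.

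4. Compute log2(acetate fraction / starting fraction) for each barcode. Take the mean within each gene, and divide it by its estimated standard error for a t-like value.

5. Do the same for acetate relative to glucose. This separates acetate requirements from slow growth on any medium.

6. Shortlist genes whose fitness is under −1.5 and whose t-like value is under −3 in both comparisons.

7. Plot the four replicates against one another, as you would for any screen. Also look for expected losses, such as mutants in the glyoxylate cycle enzyme isocitrate lyase, if your library includes them.

8. Retest your best candidates individually, starting with genes where several independent insertions agree.

Report genes without enough insertions or reads as unscored, since the screen cannot tell you whether they matter on acetate.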